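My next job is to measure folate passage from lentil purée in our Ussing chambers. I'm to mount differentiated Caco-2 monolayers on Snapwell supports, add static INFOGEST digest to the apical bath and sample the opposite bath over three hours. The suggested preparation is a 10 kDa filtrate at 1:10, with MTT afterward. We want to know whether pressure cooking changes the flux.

The chamber changes, but the cells still meet the same kind of digest. On ordinary inserts, that preparation lowers Caco-2 resistance within 2–4 hours, usually with respectable MTT values. I should expect it here too, and a leak could masquerade as a cooking effect. Not all labs see the same thing, so I'll test our rig.

I'll start with 3 kDa filtration of the clarified digests, measure folate before and after, filter at 0.22 µm and dilute 1:10. A water digest gets identical treatment. I'll log resistance at zero, 90 and 180 minutes, divide the later readings by each monolayer's baseline, and divide again by the ratio for medium-only chambers. Both figures and MTT viability must reach 80% of control. The halfway value matters because a leak can close before the end.

Replicate chambers with 10 kDa filtrates will tell me whether the tighter membrane is needed. If those pass, I'll keep 10 kDa, and if both cutoffs fail, I'll dilute and retest. Otherwise I'll measure flux at 3 kDa, once recovery is adequate.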